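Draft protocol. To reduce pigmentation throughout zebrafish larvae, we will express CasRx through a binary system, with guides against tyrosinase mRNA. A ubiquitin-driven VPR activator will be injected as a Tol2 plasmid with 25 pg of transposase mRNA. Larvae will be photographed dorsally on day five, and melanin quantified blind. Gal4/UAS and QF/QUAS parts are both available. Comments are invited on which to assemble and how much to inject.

This design keeps a transcription factor switched on across the developing animal. If a tool used that way is toxic, it tends to remove the very individuals that express it best.

Here that would leave few larvae, probably with little CasRx, and good guides could be dismissed as ineffective. The two drivers differ sharply in this respect, for no known reason. At 15 pg, Gal4-VPR kills virtually every embryo by day five, while most tolerate QF-VPR. Extra injections can't make up that difference.

1. Assemble QF-VPR with QUAS:CasRx and a fluorescent reporter.
2. Pilot 1, 3, 7.5 and 15 pg with transposase, using about 100 embryos per dose across three clutches.
3. Score deformity and death through day five, since QF-VPR also harms at high doses.
4. Adopt a dose only if its healthy survivors are bright and show reduced tyrosinase mRNA.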